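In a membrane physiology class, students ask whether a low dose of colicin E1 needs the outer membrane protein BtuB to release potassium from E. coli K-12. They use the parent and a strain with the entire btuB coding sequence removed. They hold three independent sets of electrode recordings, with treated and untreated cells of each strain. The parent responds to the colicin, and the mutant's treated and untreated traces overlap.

**1. When can a deletion strain keep a receptor that it is supposed to lack?**

This can happen when the receptor is a sugar structure and the deleted enzyme only supplies its precursor. The block may be leaky, and a small remainder may support almost normal efflux. Such a strain needs comparing with a deletion of the transferase that attaches the sugar.

**2. Does that concern apply to these cells?**

It does not. The receptor is the protein encoded by btuB, and the whole coding sequence is gone, so no alternative precursor supply could restore it. The students also tested the mutant directly by efflux, so they are not relying on a ranking borrowed from growth assays.

**3. How should they analyse and interpret the recordings?**

They should proceed in the ordinary way, zeroing at addition and subtracting each strain's untreated drift. For each run, they divide the mutant's corrected initial slope by the parent's. Ratios indistinguishable from zero support the straightforward conclusion that efflux requires BtuB at this dose and over this recording period.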